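A yeast geneticist would naturally assume that a strain which grows on a splicing reporter must be splicing it well. The reporter is a gene needed for growth, interrupted by an intron. But cells need so little product that they can grow when a gel shows almost no spliced RNA.

Now take a bacterial sensor kinase, an enzyme that passes on signals by first phosphorylating itself. A badly weakened mutant can still drive the full response in cells, so an important residue gets called dispensable. In both cases, a small share of normal activity buys the whole outcome.

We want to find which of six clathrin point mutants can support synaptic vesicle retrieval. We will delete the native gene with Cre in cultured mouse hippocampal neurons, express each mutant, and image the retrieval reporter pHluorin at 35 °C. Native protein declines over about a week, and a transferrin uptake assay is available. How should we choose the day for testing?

Retrieval is our version of colony growth or the bacterial response, and leftover native clathrin is the trickle of activity that sustains it. Test too early and even a useless mutant will pass. Notice one difference from the kinase: the masking activity can come from another protein altogether, the native one, so we must first get rid of that.

You might wait just until transferrin uptake fails. However, with a quarter of the clathrin remaining, uptake can be largely gone while retrieval is almost normal. Retrieval collapses nearer an eighth, even in warm cultures. Not every laboratory finds this, so check it in neurons given Cre alone. Sample daily from about 70% loss to 90% or more, stain for clathrin, and plot both processes against what remains. Then test the mutants on a day when retrieval has failed and wild-type clathrin restores it.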